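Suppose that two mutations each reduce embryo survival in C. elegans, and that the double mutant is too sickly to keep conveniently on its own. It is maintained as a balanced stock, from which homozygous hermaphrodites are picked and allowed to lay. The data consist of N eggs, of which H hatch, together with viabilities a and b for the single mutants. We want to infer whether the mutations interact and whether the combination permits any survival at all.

Every egg has both a genotype, G, and a stock history, S. Thus H/N estimates v(G, S). Treating it as v(G) assumes that the parental balancer stops mattering once it is lost. Increasing N shrinks sampling error but leaves S fixed, so it cannot test that assumption.

The assumption can fail. For slx-1; him-6 and mus-81; him-6, v is zero when him-6 was balanced by nT1, but roughly 0.15–0.2 when the chromosome I mutation was balanced by hT2. The mechanism is unknown, and the thin direct evidence leaves room for background differences.

It follows that S must be varied. Rebuild the outcrossed genotype with another balancer, ideally at the other locus, and recalculate H/N from first-generation homozygotes, since later generations fluctuate. Independent mutations predict v = ab, so a value clearly between zero and ab means a synthetic reduction with survival.

Next, complete lethality implies that no balancer-free line can persist. Try to propagate one and genotype it, then use a second allele to make a suppressor less likely. Report both routes and prefer the one passing these tests, which is hT2 for the strains above. With only one route, a zero describes only that stock.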